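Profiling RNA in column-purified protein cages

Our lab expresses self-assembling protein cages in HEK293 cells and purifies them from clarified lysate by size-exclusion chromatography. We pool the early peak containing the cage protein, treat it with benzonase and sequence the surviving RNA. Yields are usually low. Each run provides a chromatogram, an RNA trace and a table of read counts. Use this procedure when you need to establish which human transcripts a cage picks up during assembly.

1. Grow equal numbers of cage-producing and empty-vector cells, ideally in three independent preparations. Cellular complexes can coelute with cages and may shield RNA, so surviving benzonase does not establish packaging.

2. Run both lysates identically and collect exactly the same elution volumes, even if the control trace is flat. This step matters most. Background changes across the run, so every peak needs its own matched fraction. Neither buffer nor total cellular RNA shows what survives purification there.

3. Digest, extract and sequence the fractions identically. Record yields, since autoscaling makes traces of RNA look substantial.

4. Compare cage and control counts in edgeR. Enrichment is roughly cage counts per million (CPM) divided by control CPM. Start with CPM above 1 in at least two samples, Benjamini–Hochberg adjusted p below 0.01, at least eightfold enrichment and mean cage log2 CPM above 0.5. Tighten these if comparing controls with each other produces hits.

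5. Measure candidates and rRNA by RT-qPCR on equal fraction volumes, because equal read proportions can hide unequal amounts.

6. Sequence total RNA from both cultures before claiming selectivity, because a candidate may simply be abundant or induced.

7. Inspect both fractions for cellular complexes by electron microscopy. Score at least 100 cages per preparation as full, empty or indeterminate, since a few full ones could supply much of the RNA. Repurify and remeasure RNA per unit of cage protein. A sharp drop suggests carryover, although sizing alone will not separate full from empty cages.

8. Open the cages and repeat the digestion, since enclosed candidates should become sensitive. Treat the control likewise, because disruption can also expose RNA in cellular complexes.

9. Report unenriched RNA as indistinguishable from background, which leaves nonselective capture possible. Evidence about this background is limited and its carrier is unidentified, so measure it again whenever the cells or column change.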